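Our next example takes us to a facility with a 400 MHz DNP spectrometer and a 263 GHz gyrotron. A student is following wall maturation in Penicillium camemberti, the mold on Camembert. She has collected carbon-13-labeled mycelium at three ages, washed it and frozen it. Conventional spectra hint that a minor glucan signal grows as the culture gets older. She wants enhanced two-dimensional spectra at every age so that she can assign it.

Grinding each sample in the radical solution, for ten to fifteen minutes, is the step she can least afford to skip. Changing the magnet does nothing to bring a radical closer to a wall polymer. With stirring alone, the wall signal can be the same size with the gyrotron on as with it off, and extra hours of stirring needn't help. We think the polymers are simply too tightly assembled, and in places too hydrophobic, to admit the radical unaided. Since acquisition time follows the inverse square of sensitivity, missing an enhancement of a few tens makes an experiment hundreds of times longer, or worse.

So follow her to the bench. She prepares a new batch of 10 millimolar AMUPol in sixty parts d8-glycerol, thirty parts heavy water and ten parts ordinary water, by volume. For each age, she weighs about five milligrams of moist mycelium, adds fifty microliters, and works it thoroughly with a pestle for the whole period. About three milligrams, kept wet, goes into a 3.2 millimeter sapphire rotor, which she cools to roughly 100 kelvin.

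She then tests every rotor. The enhancement is the carbon cross-polarization intensity with microwaves divided by that without, all other settings held fixed. She takes it from the wall's anomeric peaks, at 99 to 105 ppm, and times their polarization buildup as well. Enhanced glycerol isn't a pass.

What counts as good? At 600 megahertz, a rough guide is thirtyfold with a buildup of three to five seconds. That guide is thinly supported, and both values depend on field, so she must establish her own, perhaps by seeing whether further grinding helps. Poor wall enhancement beside strongly enhanced solvent certainly calls for another grind. When both are unenhanced, she troubleshoots the radical and the microwaves. She also checks conventional spectra before and after grinding for altered structure, and only then allocates time to the series.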